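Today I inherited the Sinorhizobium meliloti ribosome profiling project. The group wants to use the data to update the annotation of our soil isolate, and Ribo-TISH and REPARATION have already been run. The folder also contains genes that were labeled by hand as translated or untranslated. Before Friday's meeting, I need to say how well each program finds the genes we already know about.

What should I count as finding a gene? Joining the tables on stop coordinate is tempting, but Ribo-TISH tends to return short internal ORFs on bacterial data. A call spanning just the last tenth of a gene has the correct stop and would earn full credit, while being useless as an annotation. Crediting such calls could inflate sensitivity around tenfold.

So I need a single same-strand call that covers 70% of the gene, with the gene also covering 70% of the call:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

I'll use coding coordinates and divide by the number of translated genes. Nobody has shown 70% to be optimal, so I'll put the values for 0.01 and 0.9 beside it. Steady values would suggest sensible lengths. If they collapse, I'll browse the genes that pass only at 0.01 for fragments or overlapping neighbors.

The untranslated genes get the same rule, and the fraction unmatched is specificity. Revising exact starts will need other evidence, such as initiation-site profiling.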